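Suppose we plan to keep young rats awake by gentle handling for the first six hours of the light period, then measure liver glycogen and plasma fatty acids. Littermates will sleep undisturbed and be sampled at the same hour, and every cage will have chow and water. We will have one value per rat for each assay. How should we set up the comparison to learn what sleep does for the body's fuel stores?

Most people would subtract the sleepers' mean from the handled rats' mean. But that difference combines lost sleep, handling stress, altered feeding and any energy shortfall.

Since energy balance equals intake minus expenditure, equal intake need not mean equal balance. One lab's young male mice can finish this procedure about 5% lighter than usual while eating little extra. Unreplaced energy is the likely cause, though water and gut contents may explain much of it. Labs disagree, and intake can more than double, so check rats for both outcomes.

The design follows from those two possibilities. In a pilot, record both groups' six-hour intake, less spillage, and final weight four days before, one day before and on the deprivation day. Compare against individual baselines and controls. Extra eating calls for matched rations or no food in either group, followed by reweighing. Weight loss calls for additional undisturbed rats, fasted to an equal loss, with their sleep recorded.

Is that sure to isolate sleep? No. It is an unproven first attempt, and handling stress remains. Sample before rebound feeding, and pursue the changes that fasting fails to reproduce.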